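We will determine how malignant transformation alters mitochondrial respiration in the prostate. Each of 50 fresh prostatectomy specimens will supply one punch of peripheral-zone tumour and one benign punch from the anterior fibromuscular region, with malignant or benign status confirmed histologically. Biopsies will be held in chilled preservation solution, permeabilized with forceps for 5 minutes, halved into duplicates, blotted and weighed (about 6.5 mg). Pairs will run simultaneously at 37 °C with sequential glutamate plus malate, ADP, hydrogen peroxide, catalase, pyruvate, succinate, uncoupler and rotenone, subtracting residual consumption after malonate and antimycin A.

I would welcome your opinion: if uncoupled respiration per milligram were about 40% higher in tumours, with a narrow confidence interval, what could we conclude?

Respiration per milligram depends on which cells make up that milligram. Random variation between biopsy sites would average out over 50 pairs, but here the sites differ systematically. Peripheral-zone tumour is rich in epithelium, whereas the anterior fibromuscular region is mostly smooth muscle and collagen, with almost no glands. That alone could plausibly produce a 40% difference, and neither benign histology nor a narrow confidence interval excludes it. Testing transformation requires benign glandular peripheral-zone controls, ideally matched for epithelial content.

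As designed, you could conclude that tumour tissue has greater respiratory capacity per milligram than fibromuscular stroma, but you could not attribute the difference to malignancy.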